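Extra water in methanol can cost a lipid chemist much of the ceramide signal. When fat is washed out with hexane, these weakly polar lipids partly follow it into the waste, while phospholipids remain. A cleanup can thus change a sample's composition by removing one class of the target.

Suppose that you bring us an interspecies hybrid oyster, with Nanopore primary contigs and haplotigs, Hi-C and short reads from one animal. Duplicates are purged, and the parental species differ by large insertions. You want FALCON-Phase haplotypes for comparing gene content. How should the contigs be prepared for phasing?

Preparation here also selects by a property that varies across the target, which favours some parts over others. Alignment takes the place of solubility, with shared sequence staying and parent-specific ends liable to leave. We would suspect understated divergence and false gene absences, though the loss in hybrid Nanopore assemblies needs measuring.

FALCON-Phase's default keeps only aligned spans, and can drop tens of megabases. Compare minced length with input, counting unplaced haplotigs separately. Unless the loss is small, edit placement to report each placed haplotig from zero to full length. We recommend Merqury before and after, which should show few newly missing heterozygous k-mers. Compare gene content using unzip-style haplotigs against the phased primary, as pseudohaplotypes fill gaps with primary sequence.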